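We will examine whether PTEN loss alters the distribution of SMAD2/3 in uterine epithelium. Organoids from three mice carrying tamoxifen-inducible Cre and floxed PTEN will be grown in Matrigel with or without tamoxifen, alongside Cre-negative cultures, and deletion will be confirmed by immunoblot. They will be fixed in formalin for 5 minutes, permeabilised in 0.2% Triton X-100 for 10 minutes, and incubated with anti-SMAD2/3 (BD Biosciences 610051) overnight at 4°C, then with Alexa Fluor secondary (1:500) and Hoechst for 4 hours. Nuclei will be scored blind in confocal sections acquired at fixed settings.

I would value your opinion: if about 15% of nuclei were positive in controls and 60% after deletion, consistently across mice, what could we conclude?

SMAD2/3 shuttles continually between cytoplasm and nucleus, so I would first consider what the cells experience just before fixation. A long recovery from Matrigel or a wait in buffer could change signalling and redistribute it over tens of minutes. You describe no such step, and if formalin goes straight onto the cultures, it should reach a thin epithelium before much changes.

Five minutes is a light fixation, however, and Triton could then extract some poorly crosslinked cytoplasmic protein, making nuclei stand out. To create a shift from 15% to 60%, extraction or antibody access would have to differ greatly by genotype in every mouse. PTEN-deficient organoids may be larger, but poorer penetration would tend to weaken their staining and produce a gradient from edge to centre. With sections at comparable depths, that is an unlikely explanation.

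The cells also experience tamoxifen, which acts on oestrogen receptors in uterine epithelium. Your Cre-negative cultures address this: if they receive tamoxifen and stay near 15%, the drug alone cannot account for the change.

You could reasonably conclude that PTEN deletion increases nuclear SMAD2/3 in these uterine epithelial organoids, with about four times as many nuclei scoring positive. Comparing nuclear with cytoplasmic intensity in the same images would show how much is redistribution rather than greater abundance. The result would not by itself establish increased SMAD-dependent transcription, distinguish SMAD2 from SMAD3, or show independence from TGF-β, which both Matrigel and the cells can supply.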